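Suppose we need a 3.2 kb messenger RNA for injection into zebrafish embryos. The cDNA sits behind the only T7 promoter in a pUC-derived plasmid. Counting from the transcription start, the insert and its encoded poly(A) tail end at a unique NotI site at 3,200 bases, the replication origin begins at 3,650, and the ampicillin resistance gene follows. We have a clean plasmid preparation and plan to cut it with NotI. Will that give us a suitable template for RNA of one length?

Begin by asking what DNA the polymerase will travel through. When a long transcript borrows vector sequence and crosses a pUC-type origin, roughly half of the T7 polymerases can stop there, although the map shows no terminator. Our template ends at 3,200, which is 450 bases before the origin. The polymerase runs off without meeting it. The origin is still on the DNA in the tube, but it matters only if it is transcribed. So the plan is sound, and we make an ordinary run-off transcript.

First, digest the plasmid to completion with NotI. Run a little beside uncut plasmid on an agarose gel and look for a single linear band. Completeness matters because any surviving circles let the polymerase continue into the vector and make overlong RNA.

Second, purify the cut DNA on a column, elute it in RNase-free water, and measure its concentration. You do not need to separate the insert from the backbone.

Third, set up a small capped transcription according to the kit instructions, typically with 1 microgram of template in 20 microlitres for two hours at 37 °C.

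Fourth, treat the reaction with DNase and clean up the RNA, so that you cannot mistake leftover template for a transcript.

Fifth, heat an aliquot in denaturing loading buffer and run it on a denaturing gel beside an RNA ladder. You are looking for one main band at 3.2 kb. We do this for every new template, since an insert can contain stops of its own and any RNA can be degraded.

Finally, if the band is clean, scale up as needed, quantify the RNA, and freeze it in small aliquots for injection. The plasmid can be used just as it is.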